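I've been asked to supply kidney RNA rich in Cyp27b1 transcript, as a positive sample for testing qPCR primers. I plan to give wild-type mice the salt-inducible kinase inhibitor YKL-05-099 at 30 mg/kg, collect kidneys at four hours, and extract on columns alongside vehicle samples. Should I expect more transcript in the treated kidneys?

This is one compound acting throughout an animal, which makes me pause. Whatever else it sets in motion will be folded into the difference from vehicle, and could be mistaken for its target's work.

The candidate here is parathyroid hormone (PTH), which lies upstream of these kinases and induces the same gene. This drug can raise it, though not every lab sees a rise with such inhibitors. If I meant to credit the kidney's kinases, I'd have to check hormones over time and compare an unrelated compound such as SK-124.

But I only need the transcript. Extra PTH would push it in the same direction, and primers amplify it equally well whichever signal induced it. Four hours falls within the expected peak of three to six, so I expect a clear increase. I'll dose, harvest and extract as planned, without hormone assays or a second drug.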